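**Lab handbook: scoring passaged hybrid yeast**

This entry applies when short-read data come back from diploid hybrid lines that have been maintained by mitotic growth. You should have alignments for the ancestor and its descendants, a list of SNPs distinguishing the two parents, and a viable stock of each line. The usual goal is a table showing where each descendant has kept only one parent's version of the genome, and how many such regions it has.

Most people first pull out every cluster of two or three homozygous calls and label it a gene conversion. This can inflate the table, because true events are scarce and a single group of misaligned reads can distort several nearby genotypes. The risk persists at 70x after unique mapping and indel realignment. Work as follows.

1. **Fix the marker list.** Retain positions that are heterozygous in the ancestor and readable in all descendants, so that every line is judged on equal terms.
2. **Locate same-parent blocks and examine their depth.** Reduced depth suggests a lost segment or chromosome. Normal depth leaves the genotype itself unproven.
3. **Admit only blocks of at least ten SNPs, and merge afterward.** This is the main safeguard. Log the remainder as unverified, without a mechanism, and omit them from totals and rates. Count markers instead of bases, since a short, SNP-rich block can be well supported.
4. **Dissect tetrads from several of these lines and sequence all four spores of one per line.** Haploid calls provide a cleaner test. Homozygous blocks give 4:0, while heterozygous sites give 2:2 or sometimes 3:1.
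5. **Tabulate failures over blocks tested at each SNP count.** Place the cutoff at the lowest count from which failures cease. This matters because ten is a rule of thumb with limited support. If n independent blocks all pass, quote about 3/n as the 95% ceiling on their error rate.
6. **Use that cutoff for every line of similar data quality.** Dropping lines with poor spore viability could bias the result. Calibrate again when depth, platform, caller or marker density changes.
7. **Present totals at several cutoffs and state what is missed.** A block of k markers covers about (k − 1) times their spacing, so ten at 300 bp intervals cover nearly 3 kb. Blocks below the cutoff belong in a separate table once spores or Sanger reads confirm them.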